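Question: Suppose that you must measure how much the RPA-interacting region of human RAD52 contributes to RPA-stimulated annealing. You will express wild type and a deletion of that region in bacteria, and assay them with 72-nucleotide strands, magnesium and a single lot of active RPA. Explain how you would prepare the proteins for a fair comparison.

Model answer: Variable RPA quality cannot explain a difference, since both reactions share one lot. The harder issue is that a deletion in an oligomer can both remove a contact and change which oligomer forms. A bulk rate combines those effects.

Here the deletion can favour closed rings over open ones. Closed rings can bind ssDNA about tenfold more weakly and fail to respond to RPA even with the region intact. Unseparated samples could thus exaggerate what the contact itself contributes.

The forms look identical by SDS-PAGE, intact mass and CD, and laboratories disagree on whether both occur. I would examine each preparation by high-resolution cation exchange, using 0.2–0.6 M NaCl at pH 7.0, and assign peaks by electron microscopy. I would then compare matching forms, preferably the earlier-eluting open rings, counting ten subunits each. Using 0.3 nM strands, with and without 0.3 nM RPA, I would titrate from below one ring per strand, and pursue any surviving defect with a direct binding test.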